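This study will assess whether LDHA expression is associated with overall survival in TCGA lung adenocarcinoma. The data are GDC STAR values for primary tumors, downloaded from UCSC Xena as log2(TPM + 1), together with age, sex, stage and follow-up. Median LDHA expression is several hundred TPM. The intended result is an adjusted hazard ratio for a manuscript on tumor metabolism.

Choice of data: Survival conclusions can depend on the quantification pipeline when a gene lies around 1 TPM or below, where reassigning a few reads may reorder patients. Such genes warrant parallel models on two separately processed sources. LDHA is hundreds of times more abundant, so read scarcity does not apply, and we will use the current STAR release alone.

Preparation: We will include one primary tumor per patient with recorded follow-up and covariates, and document exclusions. The values need no further logarithm. We will standardize them among included patients as z = (x − mean)/SD.

Model: We will fit one Cox regression with continuous expression, age, sex and stage. Living patients will be censored at last contact. We will assess proportional hazards using Schoenfeld residuals and stratify on any categorical covariate that violates the assumption.

Reporting: The manuscript will give the hazard ratio per standard deviation, its 95% confidence interval, the numbers of patients and deaths, and the pipeline and release. It will describe an observational association that requires another cohort for replication.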